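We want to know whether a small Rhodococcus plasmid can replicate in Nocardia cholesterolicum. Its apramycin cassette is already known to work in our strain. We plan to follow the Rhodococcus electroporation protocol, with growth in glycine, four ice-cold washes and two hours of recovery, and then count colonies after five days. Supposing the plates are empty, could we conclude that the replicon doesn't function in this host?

Best answer: Most people would first question the marker, but you know that yours works here.

I would be more concerned that your negative result rests on a delivery method established in another species. Relatives can respond differently to the same handling, and if cells stick together during preparation, those inside the clumps probably meet less DNA and feel the pulse unevenly. Failed delivery then looks just like failure after delivery.

In your plan the doubtful step is the cold washing. It could leave you with empty plates, and you would discard a perfectly good replicon. So no, that conclusion wouldn't follow.

Ice-cold washes can make N. cholesterolicum clump heavily and transform poorly, while room-temperature washes give less clumping and many more colonies, although the evidence comes from one strain. Harvest without icing the culture. Wash three times in room-temperature deionized water and once in room-temperature 10% glycerol, spinning at 2,400 × g for 10 minutes, and inspect each resuspension. Chill only the finished cells and pulse them at once. Give one aliquot a plasmid known to replicate in this host, and interpret empty plates only if the cells were well dispersed and that control yields plenty of colonies.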